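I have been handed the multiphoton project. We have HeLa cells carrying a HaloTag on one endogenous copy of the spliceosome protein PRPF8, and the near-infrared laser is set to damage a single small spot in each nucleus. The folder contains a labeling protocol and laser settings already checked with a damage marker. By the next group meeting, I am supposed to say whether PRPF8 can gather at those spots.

What would an empty spot tell me? Before sites saturate, enrichment goes roughly as site abundance × affinity × free fraction. If most PRPF8 is busy splicing, little can arrive within minutes, whichever laser I use. Untreated cells alone could mislead me.

So I need vehicle, 50 μM DRB to inhibit transcription, and 100 nM spliceostatin A to inhibit splicing, in separate dishes for about an hour. Either drug could release occupied protein. I will also transfect extra tagged PRPF8 and record each nucleus's starting brightness.

I will image immediately, subtract background, and divide the spot's fold change by the whole nucleus's fold change. Above one means recruitment and below one means exclusion, provided the change exceeds the noise in undamaged regions. The tag alone must not accumulate.

If both drugs and extra protein reveal a spot, limited supply is plausible, and photobleaching undamaged nuclei should show faster recovery after treatment. I need that check because this idea comes from one protein, SNRPA1, in one cell type. Even then, I cannot claim that PRPF8 normally accumulates.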